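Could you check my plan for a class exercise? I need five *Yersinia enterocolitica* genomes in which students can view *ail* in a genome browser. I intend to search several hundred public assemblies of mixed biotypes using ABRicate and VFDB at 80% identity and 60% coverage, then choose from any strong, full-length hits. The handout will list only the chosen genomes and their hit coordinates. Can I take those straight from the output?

Yes. The trouble with this screen comes when someone reads a blank as absence. At those cutoffs, with one database version, it overlooks *ail* in carriers from biotypes 2/3, 4 and 5, even as it reports their other genes. That failure loses real hits without inventing any, and your handout makes no claim about the genomes you leave out. A strong, full-length match therefore needs no further analysis. Choose your examples from such matches, note the software version, database version and cutoffs, and copy the coordinates into the handout.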